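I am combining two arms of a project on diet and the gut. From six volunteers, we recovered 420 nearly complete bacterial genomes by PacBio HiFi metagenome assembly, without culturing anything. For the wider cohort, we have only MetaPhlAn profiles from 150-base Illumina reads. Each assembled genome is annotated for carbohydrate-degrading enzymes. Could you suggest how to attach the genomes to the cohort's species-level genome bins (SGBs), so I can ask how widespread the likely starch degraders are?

A MetaPhlAn row records the detection of an SGB's marker genes, and the markers a genome carries need not belong to its nearest SGB overall. This holds for long-read assemblies just as for isolates. Similarity alone can therefore link a whole bin to the wrong prevalence, even with the correct database.

1. Compare your genomes with the centroids from the cohort's database release using FastANI. Treat top hits exceeding 94% identity and 30% aligned fraction as tentative.
2. Generate artificial 150-base Illumina reads at tenfold coverage from each of the 420, whether it matched well or not at all. Mimic the cohort's reads, since those produced the table.
3. Profile each set alone, copying the cohort's software version, database and options. Inspect assemblies giving several substantial hits for contamination or ambiguous markers.
4. Retain concordant labels. Adopt MetaPhlAn's label wherever a bin consistently receives another, and resolve divided bins individually.
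5. Rescue genomes below the cutoffs with their profiler labels, omitting those still unassigned.

Store both assignments, and look up prevalence under the full printed identifier.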